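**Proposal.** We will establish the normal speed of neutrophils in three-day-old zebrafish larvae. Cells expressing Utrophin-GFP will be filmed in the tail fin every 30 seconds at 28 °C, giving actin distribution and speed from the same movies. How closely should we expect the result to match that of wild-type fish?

**Review.** The only cells measured will have a foreign protein attached to their motor apparatus. Probes in that position can change function while giving excellent signals. Strongly expressed slow calcium indicators, for example, make mouse dentate neurons more excitable, and can cause seizures that occasional checks overlook.

Here Utrophin-GFP could restrain the actin it displays, and a reduced speed would become your reference value. I suspect an underestimate, but cannot promise one in fish.

My concern comes from Drosophila pupal fat body cells with Lsp2-Gal4, where LifeAct-GFP is preferred because it causes no significant speed change. Utrophin-GFP slows those cells, and GMA-GFP, though previously used there, alters speed without Utrophin's abnormal structures. Thus neither convincing images nor an established record validates a reporter.

Please track a nuclear marker in neutrophils with Utrophin-GFP, with LifeAct-GFP and with neither, under identical imaging. Report speed ratios with confidence intervals, counting larvae as replicates, and require normal actin dynamics as well as acceptable bias before choosing.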